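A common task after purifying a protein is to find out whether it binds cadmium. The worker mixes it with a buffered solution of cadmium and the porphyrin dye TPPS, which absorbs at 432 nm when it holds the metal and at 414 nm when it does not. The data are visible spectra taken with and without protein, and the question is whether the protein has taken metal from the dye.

In buffer alone, a true binder may produce no 414 nm peak. Proteins can bind the liberated dye and move its absorbance to longer wavelengths, where it resembles the cadmium complex only 18 nm away. Adding more protein is likely to deepen the disguise. The remedy is 0.1% SDS, which suppresses dye–protein binding.

Combine 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. Let the 432 nm band form, then add the SDS and about 0.05 mg/mL protein, all as final concentrations. Scan from 400 to 450 nm. Relative to a protein-free blank, binding raises absorbance at 414 nm and lowers it at 432 nm.

Because this recipe has had little testing, verify that cadmium-free dye stays at 414 nm with your protein and SDS present. Run 0.1 mg/mL lysozyme as a nonbinder, and check that EDTA produces the peak in the protein's presence. Weak, slow or detergent-sensitive binders can still escape detection, so confirm hits and important negatives by calorimetry without dye or detergent.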